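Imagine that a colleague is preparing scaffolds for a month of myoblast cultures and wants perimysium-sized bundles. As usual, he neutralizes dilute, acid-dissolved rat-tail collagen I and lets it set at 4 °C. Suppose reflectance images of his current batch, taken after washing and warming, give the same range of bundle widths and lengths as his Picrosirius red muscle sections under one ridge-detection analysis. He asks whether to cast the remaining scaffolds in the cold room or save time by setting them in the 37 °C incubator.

He should stay with the cold room. A recipe needs changing when large bundles are required and the gels have not been shown to contain them. Dilute collagen set in the ordinary way at 37 °C forms a fine mesh, and cold gelation may not deliver tissue-sized bundles either, although the evidence on that is slight. Someone in that position should begin with a cell-free trial of crowding with 8 kDa polyethylene glycol.

Here, however, the images already show the required dimensions. They come from the current batch, in the state that the cells will encounter, and were analyzed in the same way as the tissue. Adding a crowding agent would mean developing a new recipe to obtain something he already has. Moving his plain collagen straight to the incubator would save time at the expense of the bundles.

The remaining work is routine.

1. He should reserve enough of the same collagen lot for the month, because fiber dimensions can shift between preparations.
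2. He should keep the concentration, pH, gel volume and time at 4 °C as they were for the imaged gels, since those are the conditions that his measurements support.
3. He should wash and warm every scaffold in the same way before seeding.
4. He should include a spare gel in each casting and run it through his existing image analysis as ordinary quality control.
5. He should record stiffness and cell viability. Myoblasts respond to mechanics as well as fiber shape, so a match in dimensions does not make architecture the sole explanation for their behavior.

Nothing in this review calls for a new method or a delay. He should cast the remaining scaffolds at 4 °C and begin the cultures.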